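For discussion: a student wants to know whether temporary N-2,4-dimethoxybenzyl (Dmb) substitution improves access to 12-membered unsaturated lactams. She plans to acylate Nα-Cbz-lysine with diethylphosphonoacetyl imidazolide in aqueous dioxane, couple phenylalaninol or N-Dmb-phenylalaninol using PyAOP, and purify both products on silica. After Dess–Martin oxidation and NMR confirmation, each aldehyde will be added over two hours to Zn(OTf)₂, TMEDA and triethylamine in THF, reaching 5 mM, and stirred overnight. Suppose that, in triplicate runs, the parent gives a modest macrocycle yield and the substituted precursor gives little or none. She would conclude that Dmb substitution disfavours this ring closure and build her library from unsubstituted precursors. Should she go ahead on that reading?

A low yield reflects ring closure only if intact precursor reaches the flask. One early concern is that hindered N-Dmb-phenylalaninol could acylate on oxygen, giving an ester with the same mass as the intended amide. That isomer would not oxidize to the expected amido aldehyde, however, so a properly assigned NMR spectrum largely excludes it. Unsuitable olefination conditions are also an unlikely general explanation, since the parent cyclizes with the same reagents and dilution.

The poor closure is therefore probably real for this compound. How far does it generalize? Her conclusion covers Dmb substitution as a whole, yet the chain has two secondary amides that could carry the group, and she has tried only one.

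The two sites are quite different. N-alkylation can favour cyclization by making folded amide conformations easier to reach, but it also adds bulk. The central nitrogen, which she substituted, is bonded to the aldehyde's α-carbon, so Dmb and the benzyl side chain together flank the carbonyl that must be attacked. Hindrance there could easily cancel a conformational gain. The lysine ε-nitrogen is far along the chain from the aldehyde, and Dmb on it could help the ends meet without shielding the electrophile. Her result would look the same whether Dmb is unhelpful everywhere or merely misplaced, and in the second case she would be accepting modest yields across a whole library unnecessarily.

She should hold off and make one more precursor, with Dmb on the ε-nitrogen. Reductive amination of Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde, ahead of the imidazolide step, provides it, and ordinary phenylalaninol completes the chain. She should compare its closure with the existing pair at 5 mM and build the library that way if the yield improves.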